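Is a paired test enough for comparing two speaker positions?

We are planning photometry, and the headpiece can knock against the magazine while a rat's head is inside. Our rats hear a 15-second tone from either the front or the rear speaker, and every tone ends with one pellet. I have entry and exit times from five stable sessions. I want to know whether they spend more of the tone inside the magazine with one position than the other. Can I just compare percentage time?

Best answer: Yes, percentage time and a paired test will do.

Time alone becomes misleading when it stands in for learning which cue is rewarded and which is not. Rats can express that knowledge by staying longer, entering more often or arriving earlier, which is why one would report all three and combine them within each animal. Your tones both end with the same pellet, so there is no rewarded versus unrewarded discrimination to overlook. Occupancy is itself the quantity that matters for your headpiece.

For each trial, divide seconds inside during the tone by 15 and multiply by 100. Keep trials without a visit as zeros, and count only the portion of each visit that overlaps the tone. Average across the five sessions to get one front and one rear value per rat.

Plot the paired differences, check for extreme outliers, and run a paired t test with rats as the units. Report the mean difference in percentage points and its confidence interval, then decide whether it is large enough to affect speaker placement.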